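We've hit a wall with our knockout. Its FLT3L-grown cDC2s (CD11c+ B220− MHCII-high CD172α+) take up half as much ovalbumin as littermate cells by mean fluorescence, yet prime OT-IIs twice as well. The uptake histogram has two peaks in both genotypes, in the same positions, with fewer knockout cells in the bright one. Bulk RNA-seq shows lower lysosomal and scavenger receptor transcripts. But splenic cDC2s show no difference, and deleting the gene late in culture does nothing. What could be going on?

My best bet is that your gate contains two populations and the knockout changes their proportions. Unchanged peak positions suggest that each takes up ovalbumin normally. The bright cells are probably CD115+ CX3CR1+ cDC2 precursors, which can fill half this gate in FLT3L cultures, carry macrophage-like transcripts, capture plenty of antigen, and prime poorly. Having fewer would explain the uptake, priming and bulk RNA-seq together. The spleen and late deletion results also fit an effect on early development in culture, and these precursors have no established counterpart in vivo.

Repeat the uptake assay with CD115 and CX3CR1, staining cold because CD115 is labile. True cDC2s should be negative for both. MHCII and Zbtb46 won't distinguish them, as the precursors express those too. Include CD83, CCR7 and CD86, because the next likeliest explanation is more spontaneously matured cDC2s, which also take up less and prime better. Count absolute numbers to see which population has changed.

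The deciding experiment is to sort the double-positive and double-negative populations from each genotype, splitting the latter by CD83 if maturity differs, and compare uptake and priming at equal cell numbers. Track survival, as precursors fare poorly in co-culture. Titrate both protein and OVA 323-339 peptide. If the genotypes match within each population, composition is your answer. A remaining advantage with protein alone points to processing, while one with peptide too suggests MHCII, costimulation or cytokines.

If these markers don't separate the peaks, check for macrophages with CD64, F4/80, MerTK, CD88 and CD14 against CD26 (high on cDC2s), or sort on ovalbumin brightness. A mixed culture with CD45.1 wild-type marrow will then show whether the shift is cell-intrinsic. I'd hold off on more bulk sequencing.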